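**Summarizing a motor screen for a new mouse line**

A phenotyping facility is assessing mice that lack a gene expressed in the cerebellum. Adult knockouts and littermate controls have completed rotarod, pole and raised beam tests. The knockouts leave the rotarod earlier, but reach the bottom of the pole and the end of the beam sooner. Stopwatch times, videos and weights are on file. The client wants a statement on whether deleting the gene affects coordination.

**Likely cause.** All three results could reflect impairment. A stopwatch gives full credit to an animal that slides, brakes badly or hurries off a height. Those mechanisms remain untested, but the pattern occurs in Huntington's models: BACHD mice aged 2 to 12 months and young N171-82Q mice can finish early despite rotarod deficits. Direction depends on model, age and task.

**What to do.**

1. Rescore the videos first. Count pole slides, falls and beam slips, and separate starting latency, turning time and total time.
2. Check how trials were summarized. A mean of the four shortest can preferentially retain slides. Add an analysis of controlled descents only, and state how many trials each genotype lost.
3. Check body size by rerunning the comparison on knockouts within two standard deviations of the controls' mean weight.
4. Set the times against rotarod scores, slips, climbing frequency and grip strength divided by weight. Raw grip can flatter heavy animals.
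5. Confirm the direction in a fresh pilot with two-sided tests. Findings are inconsistent across laboratories and may not transfer to this knockout. Start mice head-up on a rough rod measuring 15 mm by 80 cm. Train them, then run five trials the following day with rests of at least 30 minutes.

**What to report.** If early finishes come with more errors, describe faster completion with impaired control. If errors are not increased, report the speed difference as unexplained, alongside the rotarod deficit. Time alone does not justify a claim of superior coordination.

**If a rescue experiment follows.** Make slips or rotarod performance primary, and look for a return toward control values, which may lengthen times. Use about 16σ²/(fΔ)² mice per group for 80% power at a two-sided alpha of 0.05. Estimate the pilot standard deviation σ, genotype gap Δ and rescued fraction f separately for males and females.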